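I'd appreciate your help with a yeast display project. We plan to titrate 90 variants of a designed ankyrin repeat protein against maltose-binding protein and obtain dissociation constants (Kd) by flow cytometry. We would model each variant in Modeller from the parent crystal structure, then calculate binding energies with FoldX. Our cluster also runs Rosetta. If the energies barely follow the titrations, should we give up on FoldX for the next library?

That result would only tell you that FoldX does poorly on those Modeller models. For variants of the antibody VRC01 bound to two related antigens, FoldX correlates about twice as well with affinity when Rosetta builds the structures. Repeat proteins could behave differently, but if yours share that dependence, you would discard a useful score.

1. Take at least 50 variants spanning your affinity range and reserve the others.
2. Build ten models per variant in each program, using the same template and minimization. Run FoldX's RepairPDB on every model before scoring.
3. For each builder, correlate the variants' mean scores with ΔG = RT ln Kd, where R is the gas constant and T the absolute temperature. Go to twenty models if the correlation is still climbing with model count.
4. Resample variants with replacement to get a confidence interval for the difference between the correlations.

An inconclusive interval calls for more variants. With a clearly small difference, keep the cheaper builder, and replace FoldX if both correlations are poor. With a clear gap, confirm the better builder with FoldX on your reserved variants, then use that pair for the library.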